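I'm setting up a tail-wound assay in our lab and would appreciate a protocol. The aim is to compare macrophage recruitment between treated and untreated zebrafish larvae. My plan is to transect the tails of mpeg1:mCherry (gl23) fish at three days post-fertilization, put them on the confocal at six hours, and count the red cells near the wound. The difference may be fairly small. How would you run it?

I would add a green neutrophil reporter, even though your question concerns macrophages. Your red line also labels some neutrophils, so counting everything red gives too high a number, and a change in those neutrophils could mimic or mask a small treatment effect. With both reporters present, expect roughly one in seven labeled wound cells to show both colors. These are neutrophils, which move as neutrophils do and depend on the same chemokine receptors for recruitment.

1. Cross your fish to mpx:GFP (i114) and pick larvae with both labels. Save some siblings with each label alone.
2. Allocate the double-transgenic larvae to your groups and cut every tail at the same level on day three.
3. Image the single-label siblings to choose thresholds and check that neither color leaks into the other channel.
4. Six hours after cutting, acquire red and green stacks spanning the whole depth of each tail.
5. Mark the same counting area in all larvae, from the end of the caudal vascular loop to the wound edge.
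6. Step through the slices and call each cell red-only (R), green-only (G) or double-positive (D). For D, both colors must fill the same outline evenly. Count two cells lying over one another separately, and put a red cell that holds only green inclusions in R.
7. Calculate D/(R + G + D) in both treated and untreated groups. You can also calculate D/R, which is the proportion by which a red count would have overstated macrophages.

For every larva, report R as macrophages and G + D as neutrophils, and test your treatment by comparing R between the groups.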